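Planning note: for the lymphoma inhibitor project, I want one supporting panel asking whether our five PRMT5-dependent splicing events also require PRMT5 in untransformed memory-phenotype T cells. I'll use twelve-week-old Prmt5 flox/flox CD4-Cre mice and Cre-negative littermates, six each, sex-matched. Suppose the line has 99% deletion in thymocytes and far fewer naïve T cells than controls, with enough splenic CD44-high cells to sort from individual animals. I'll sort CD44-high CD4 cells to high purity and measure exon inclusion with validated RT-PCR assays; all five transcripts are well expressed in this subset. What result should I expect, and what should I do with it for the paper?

If these events require PRMT5 in normal T cells, we expect cells lacking it to shift exon inclusion in the same direction as inhibitor-treated lymphoma. The transcripts are well expressed and the assays validated, so detection is no obstacle, and six animals per group should reveal large shifts. What we need to establish is whether the sorted cells will actually lack PRMT5.

CD4-Cre deletes around the double-positive stage, and our 99% figure describes the thymus. Peripheral T cells need PRMT5 to survive and proliferate normally, and the missing naïve cells suggest that selection is already strong. In a depleted compartment, the rare cells that escaped deletion have room to expand, and that proliferation makes them CD44-high. Our gate therefore selects precisely where escapers should accumulate. Seven doublings expand a population more than a hundredfold, which is feasible by twelve weeks. High sort purity and adequate yield offer no reassurance about genotype.

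So we could easily see near-normal splicing in all five assays because the cells still contain PRMT5. In this paper, that would invite the unsupported conclusion that the dependence is specific to lymphoma. Even a difference would be somewhat ambiguous, since we would be comparing cells expanded under lymphopenia with ordinary memory-phenotype cells. Cre itself is unmatched too, although that is a smaller concern than months of selection.

Genotyping the sorted cells would diagnose escape but would not rescue the panel. Acute inhibition avoids that history and sits closer to the project's question.

We should expect a weak or absent shift, with a serious risk that it reflects escapers, and should not build the panel on these mice. We will instead sort CD44-high CD4 cells from control animals and treat them with inhibitor or vehicle in short-term culture, confirming loss of symmetric dimethylarginine and preserved viability before interpreting the five events.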